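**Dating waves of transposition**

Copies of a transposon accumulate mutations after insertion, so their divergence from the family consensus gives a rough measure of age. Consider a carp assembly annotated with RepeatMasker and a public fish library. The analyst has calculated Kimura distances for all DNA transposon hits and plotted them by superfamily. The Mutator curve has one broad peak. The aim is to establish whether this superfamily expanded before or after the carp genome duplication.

Before dating the peak, establish whose peak it is. Every hit inherits its library entry's name, so one misnamed consensus can generate the entire curve, and vertebrate Mutator names are particularly doubtful.

Translate each contributing consensus in six frames. Align the products to the catalytic DDE domains of trusted Mutator-like transposases, with hAT and P proteins for comparison. Require the three catalytic residues and their surrounding blocks to match. Date only families that pass, or that share termini and target site duplications with one that does. If none qualifies, the peak dates unclassified repeats and cannot establish a Mutator expansion.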